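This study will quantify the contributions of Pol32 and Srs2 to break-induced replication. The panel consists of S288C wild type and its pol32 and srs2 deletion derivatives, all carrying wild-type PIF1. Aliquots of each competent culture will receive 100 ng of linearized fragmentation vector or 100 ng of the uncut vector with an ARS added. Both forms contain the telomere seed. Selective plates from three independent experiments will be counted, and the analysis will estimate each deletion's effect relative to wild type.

We will normalize to the uncut vector as usual. A seed-bearing circle can fail as a competence control in pif1-m2 cells, which are deficient in nuclear Pif1. Every strain here has normal PIF1, and this kind of circle transforms wild type, pol32 and srs2, so no replacement is needed. After reviewing raw counts and correcting for fractions plated, we will divide linear-vector colonies by uncut-vector colonies. Each mutant's ratio will be divided by the wild-type ratio from the same experiment, and we will report the mean and spread.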